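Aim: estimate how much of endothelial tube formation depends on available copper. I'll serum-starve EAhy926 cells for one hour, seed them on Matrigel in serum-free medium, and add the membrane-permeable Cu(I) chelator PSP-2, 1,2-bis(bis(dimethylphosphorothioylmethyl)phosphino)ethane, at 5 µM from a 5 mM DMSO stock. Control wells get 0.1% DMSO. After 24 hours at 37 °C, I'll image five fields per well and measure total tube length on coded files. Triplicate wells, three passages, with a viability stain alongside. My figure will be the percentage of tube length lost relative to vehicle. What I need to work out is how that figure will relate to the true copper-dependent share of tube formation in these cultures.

The first consideration is whether the chelator could run out. An illustrative 100 µL well contains 500 pmol of PSP-2. As rough estimates, 15,000 cells hold a few picomoles of copper, serum-free medium contributes 1–10 pmol, and Matrigel might add up to a few tens. The chelator should therefore be in about tenfold excess or more. Its very high Cu(I) affinity lets it compete for exchangeable intracellular copper, and there is no serum reservoir to replenish that pool.

Timing is the next consideration. A small permeable ligand should enter over minutes to perhaps an hour, whereas networks develop over roughly 4–16 hours. Exchangeable copper should thus be restricted for most of the process, although the earliest attachment and spreading may escape. Copper already buried in enzymes such as cytochrome c oxidase and superoxide dismutase turns over much more slowly, over many hours to days, and much of it will keep working. That would matter greatly for a claim about every copper-requiring function, but much less for the stated aim of testing available copper.

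Finally, tube loss unrelated to copper would inflate the figure. Removal of zinc or iron is a concern with many chelators, but the soft phosphine and phosphine sulfide donors of PSP-2 strongly favour Cu(I), making it unlikely at 5 µM. Calcium and magnesium needed for adhesion are in hundredfold or greater excess. The 1,000-fold dilution matches the 0.1% DMSO control, and the viability stain will reveal any substantial contribution from cell death.

With viability preserved, the percentage of tube length lost should reasonably approximate the share that depends on available copper in these cultures, perhaps erring slightly low because depletion is not instantaneous. It should be reported as dependence on chelatable copper over 24 hours in serum-free conditions, which excludes functions sustained by copper already locked into enzymes.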